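Can one judgement beat another without being performed any better? Observers sorting briefly flashed symbols, by shape or by meaning, see some symbols less well than others. Whichever rule groups the faint ones together scores higher, probably because seeing nothing hints at the answer. The score has a second ingredient, and the comparison rewards whichever side benefits from it.

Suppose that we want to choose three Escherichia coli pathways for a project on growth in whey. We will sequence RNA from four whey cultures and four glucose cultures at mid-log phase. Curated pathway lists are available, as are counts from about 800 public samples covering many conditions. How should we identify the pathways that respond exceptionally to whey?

Any ranking built on fold change has a second ingredient too: transcriptional plasticity, or how widely a gene's expression ranges across conditions in general. Pathways group genes as sorting rules group symbols, and a pathway full of plastic genes starts ahead. Stress responses would tend to take our three places, displacing constrained metabolic pathways for which a small shift is remarkable.

A faint symbol can be brightened, but a gene's range must be allowed for by calculation. Regress plasticity out before ranking. From the normalised public samples, take each gene's standard deviation of log expression, corrected for its dependence on the mean. Among genes with adjusted P < 0.05, fit a LOESS curve of log10 absolute log2 fold change against log10 plasticity, treating induced and repressed genes separately. With residual e and mean fitted value m, score each gene as 10^e + 10^m, restoring its sign. Run enrichment on these scores, report the unadjusted results alongside, and confirm any new candidate independently.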